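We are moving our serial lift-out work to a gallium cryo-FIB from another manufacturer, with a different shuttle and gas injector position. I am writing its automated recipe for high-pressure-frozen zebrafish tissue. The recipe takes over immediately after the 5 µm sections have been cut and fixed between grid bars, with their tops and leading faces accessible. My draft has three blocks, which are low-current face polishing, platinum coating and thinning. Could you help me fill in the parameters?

Your recipe needs four blocks, and the new first block should cap the section tops. On this machine, too, the polishing beam will meet a newly cut, unprotected surface. The likely consequence is that its texture is milled into the face as grooves. The coating inherits those defects, and thinning turns them into curtains, which are bands of varying thickness along the beam direction. A low current is not enough to stop this.

Have the operator confirm firm attachment, and convert the following angles into stage positions for your shuttle.

1. **Cap the tops.** Position the grid perpendicular to the injector and apply organometallic platinum for approximately 20 seconds.
2. **Polish through the cap.** Position the grid perpendicular to the ion beam and run a cleaning cross-section on each leading face. Enter 30 kV, 1 nA and a depth of approximately 4 µm. Add a pause for inspection, with a prompt to check the cap before lowering the current if the face is grooved.
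3. **Coat the faces.** Move to a milling angle of approximately 10° and deposit for approximately 60 seconds.
4. **Thin the sections.** Program targets of 2 µm, 1.4 µm, 800 nm and 500 nm at 1, 0.5, 0.3 and 0.1 nA, respectively. End with 50 pA to 150–200 nm, overtilting 0.4–0.8° so that the back does not stay thick.

Deposition rates differ between instruments, so calibrate both times on an expendable section. The cap must last through block 2, and a thin front layer must remain after block 4.

This sequence rests on limited, qualitative evidence, and not every lab has seen a benefit. Before releasing the recipe, inspect your own test lamella by cryo-TEM. Accept it if the platinum band is continuous and curtaining is slight. Streaks running from voids mean that the first three blocks need attention.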